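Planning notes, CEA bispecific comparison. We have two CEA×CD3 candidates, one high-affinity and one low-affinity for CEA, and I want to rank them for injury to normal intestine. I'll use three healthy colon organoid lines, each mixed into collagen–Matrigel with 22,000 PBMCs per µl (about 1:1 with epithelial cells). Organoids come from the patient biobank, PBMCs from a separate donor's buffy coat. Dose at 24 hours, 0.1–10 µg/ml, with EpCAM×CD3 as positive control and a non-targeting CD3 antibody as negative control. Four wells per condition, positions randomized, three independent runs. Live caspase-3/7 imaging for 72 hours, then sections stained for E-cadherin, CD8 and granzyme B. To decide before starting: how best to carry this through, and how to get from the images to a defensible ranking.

Let's imagine the ranking came out wrong although both controls behaved. What could they have missed? EpCAM is accessible basolaterally, whereas CEA is largely apical and rises with differentiation, so EpCAM killing doesn't prove that our candidates can reach their target. Both could look harmless, but that would require very little accessible CEA. Colon organoids generally express it, polarity is imperfect, and T cells need few molecules to respond. We'd expect killing, and can stain spare organoids for CEA to interpret differences between lines.

Could donor mismatch amplify that killing? The negative control reveals alloreactivity alone, but not synergy with a drug. Still, only a small minority of T cells are alloreactive, and a primary response is limited over this period, while bispecifics recruit T cells regardless of specificity. Both candidates also face the same mismatch. It might shift absolute injury, but is unlikely to reverse the order.

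The remaining trap is the readout. Dying PBMCs and shed luminal cells also activate caspases, and late signal can plateau or fade as organoids disintegrate. That could produce a false tie at 72 hours, but our time course lets us avoid it.

So we can proceed, using the same PBMC donor for all arms within a run, matched organoid size and differentiation, and half-log doses compared in molar terms. We'd image from dosing every few hours, segment organoids, and measure caspase signal per baseline organoid area, excluding surrounding immune cells and pre-existing luminal debris. After subtracting the matched negative control, we'd compare time to onset and area under the curve across doses, pairing candidates within each line and run. E-cadherin loss with CD8 infiltration and granzyme B would corroborate T-cell injury. The high-affinity candidate will most likely injure earlier and at lower doses, and a consistent shift across the three lines supports that ranking, though not a clinically safe dose.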